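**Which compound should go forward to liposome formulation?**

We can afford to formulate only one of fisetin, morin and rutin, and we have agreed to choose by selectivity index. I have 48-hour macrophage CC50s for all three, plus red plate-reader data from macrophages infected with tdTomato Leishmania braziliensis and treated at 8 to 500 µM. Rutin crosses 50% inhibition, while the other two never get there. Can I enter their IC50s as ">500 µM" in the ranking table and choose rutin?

**Best answer**

Get the fisetin and morin IC50s from stained amastigote counts before ranking anything. Both are flavonol aglycones, which can add red background to macrophage cultures at tens of micromolar, despite washing and blank subtraction. That light looks like parasite survival, so ">500 µM" could be wrong by a wide margin. Rutin is not expected to interfere and could win just by being measurable. Its glycosylated 3-hydroxyl may explain the difference, though that remains a hypothesis.

1. Set up chamber slides and plates together with all three compounds, vehicle and miltefosine. Check your endpoint against an untreated time course, as signal can drop after the second day of infection.
2. Fix and stain the slides with Diff-Quik or Giemsa. Using oil immersion, count the amastigotes in 200–500 macrophages from each culture.
3. Multiply percent infected by mean amastigotes per infected macrophage. Convert this index to inhibition with 100 × (1 − treated index/vehicle index), and fit IC50s by nonlinear regression.
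4. Include uninfected macrophages at every dose of each compound, and wash before reading. Blanks without cells miss retained material. Reject doses whose background lies above vehicle variation, or where infected wells gain signal with dose. Cutoffs are too poorly established to borrow from elsewhere.
5. At accepted doses, use background-corrected values in 100 × (1 − treated signal/vehicle signal). Fit only if they bracket 50%, as rutin's may. Otherwise, list the percentages and use the slide IC50. Matched cell blanks might rescue other doses, but verify that against counts.
6. Check that miltefosine agrees by both methods. This tests your reporter without clearing the flavonols.
7. Recalculate CC50/IC50 with matching exposure times, preferably using counted IC50s for all three.

A lower IC50 still may not give you a good candidate. If selectivity is about one or below, the apparent activity may be macrophage damage, and it is possible that none of the three deserves formulation.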